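Detergent agarose gels are used to detect amyloid, a fibrous protein aggregate. Familiar yeast amyloids give a smear that collapses on boiling. Requiring that behavior excludes the toughest amyloids, which partly withstand boiling or enter the gel only afterwards, probably because heat fragments very large assemblies.

Similarly, immunologists use the surface marker GL7 to collect B cells with mutated antibody genes. Some mutated cells have little GL7, probably because they lose it while maturing toward antibody secretion. A sort that demands the marker overrepresents early stages.

In both methods, a common trait has become a compulsory one, and the surviving cases make it seem universal.

**Worked case**

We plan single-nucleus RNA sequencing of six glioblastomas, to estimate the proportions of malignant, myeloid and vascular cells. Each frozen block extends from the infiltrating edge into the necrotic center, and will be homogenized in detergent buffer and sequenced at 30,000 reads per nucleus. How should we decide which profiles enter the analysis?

That decision invites another compulsory trait, with the same danger of excluding a real class wholesale. Since nuclei lack mitochondria, convention allows only about 5% mitochondrial counts. This limit corresponds to the collapsing smear or GL7, and nuclei from dying regions to the exceptions. If they are mostly malignant, the tumor will appear too rich in other cells.

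In necrotic anaplastic thyroid carcinoma, mitochondria-rich profiles can reflect death within the tissue and include much of the cancer. For glioblastoma, this is a suspicion to test, because poor preparation also raises the fraction.

Reserve adjacent sections and prefer blocks with an RNA integrity number of at least 7. Begin with a ceiling of about 50%, recording what 5% would remove. Subcluster any high-mitochondrial group and inspect lineage and inferred copy number. If death preceded isolation, cleaved caspase-3 staining or a sharply bounded mitochondrial region in spatial transcriptomics should support it. Retain supported populations, and discard low-complexity clusters of no recognizable type.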